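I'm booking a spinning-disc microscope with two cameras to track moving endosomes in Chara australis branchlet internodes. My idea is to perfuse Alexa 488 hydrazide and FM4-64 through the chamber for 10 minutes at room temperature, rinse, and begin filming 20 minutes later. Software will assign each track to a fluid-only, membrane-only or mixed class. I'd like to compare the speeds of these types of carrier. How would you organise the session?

Change the loading before you film. With your schedule, over two fifths of the Alexa-bearing endosomes will have no detectable FM4-64. The software would turn them into a carrier type, although that class largely disappears under another staining protocol.

Bathe the cells in 2 mM Alexa 488 hydrazide plus 10 µM FM4-64 for 45 minutes on ice. Rinse, mount, and film the endoplasm after about 40 minutes at room temperature. In these cells that yields FM4-64 in better than nine tenths of Alexa-bearing endosomes. Confirm that your short movie exposures still pick up dim red spots.

Since your comparison relies on single-colour tracks, also prepare cells loaded warm for 10 minutes and for 45 minutes. Give all three groups the same rinse, 40 minute chase and camera settings, and tally both single-colour classes per cell. This separates loading time from temperature, which matters because ice is not proven essential and might itself alter traffic.

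Take your main speed measurements from the cold-loaded cells, and do not define carrier types from the short perfusion alone.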